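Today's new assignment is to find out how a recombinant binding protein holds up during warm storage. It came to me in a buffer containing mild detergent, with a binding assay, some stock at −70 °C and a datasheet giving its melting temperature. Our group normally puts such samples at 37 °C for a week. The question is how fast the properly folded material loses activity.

What buffer does that datasheet number belong to? Unless the construct and detergent level match mine, I can't rely on it, even after subtracting a few degrees. Just 0.75% CHAPS seems to take scaffolded trimers of wild-type SARS-CoV-2 receptor-binding domain from a midpoint near 49 °C to one near 37 °C. Our routine would leave that protein half melted, and it belongs at about 25 °C.

I can't simply subtract twelve either. The evidence is patchy, and detergent sometimes makes a protein more stable, so I need my own curve.

I'll follow tryptophan emission over 20–95 °C in the supplied buffer and in the same recipe minus detergent. The steepest part of the first change in barycentric mean wavelength gives the midpoint. My storage temperature goes 10–12 °C below the supplied buffer's midpoint, provided that's also before the baseline bends.

Then I'll assay against frozen stock on days 0, 1, 3 and 7. Rapid loss would make me suspect overheating, while unchanged binding could still conceal unfolding that reverses on cooling.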